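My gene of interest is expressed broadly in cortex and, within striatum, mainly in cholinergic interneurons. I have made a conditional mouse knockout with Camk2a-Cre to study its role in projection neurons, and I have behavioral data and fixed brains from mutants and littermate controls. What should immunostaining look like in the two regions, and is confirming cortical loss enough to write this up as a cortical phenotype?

Assume that the interneurons are targeted too until you have checked. First identify your line. BAC Camk2a-iCre recombines in around 80% of striatal cholinergic interneurons, so efficient deletion should remove about 80–90% of your positive striatal cells from the count, even if none die. Support for those figures is limited, and other lines need their own measurements.

Co-stain controls for choline acetyltransferase (ChAT) to find f, the fraction of protein-positive cells that are cholinergic. In a reporter cross, find r, the fraction of ChAT cells labeled. Expect a mutant-to-control ratio near 1 − f × r, provided other expressing cells are spared and the protein has turned over. Then compare actual densities in matched sections, counting ChAT cells as well to distinguish deletion from cell loss.

If both regions lose the protein, either could explain the behavior. Cortical viral Cre would test your interpretation. ChAT-Cre can help, but it also hits most basal forebrain cholinergic neurons. If those express your gene, you need local deletion or rescue before crediting the striatum.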